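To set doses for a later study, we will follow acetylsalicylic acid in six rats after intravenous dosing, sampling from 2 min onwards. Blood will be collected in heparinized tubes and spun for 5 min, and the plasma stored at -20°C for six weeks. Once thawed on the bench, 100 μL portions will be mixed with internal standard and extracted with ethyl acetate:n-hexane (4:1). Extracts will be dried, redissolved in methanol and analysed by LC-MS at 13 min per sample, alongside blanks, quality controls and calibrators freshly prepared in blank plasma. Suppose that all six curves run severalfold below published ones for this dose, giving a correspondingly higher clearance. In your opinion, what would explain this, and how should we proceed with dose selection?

Acetylsalicylic acid is an ester, and the enzymes that convert it to salicylate keep working after blood is drawn. Heparin does not inhibit them. In untreated rat blood or plasma, its half-life is roughly tens of minutes to a couple of hours, depending on temperature. A fourfold shortfall requires only two half-lives. Collection and spinning might take 10–15 minutes, and thawing and bench handling another 30–60, so these steps could supply much of that loss.

Storage adds to it. Freezing at -20°C slows hydrolysis without reliably stopping it, and six weeks is about 1,000 hours. Even a frozen half-life of three weeks would leave only a quarter. Fresh calibrators and controls escape most of this history, and internal standard added after thawing cannot correct earlier losses. The run can therefore pass while every study sample reads low. A similar fractional loss throughout would lower the curves, preserve their slopes and inflate clearance, which is dose divided by AUC.

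Two other effects are probably smaller. Unacidified extraction recovers this acid poorly, and methanolic extracts may degrade during a queue of roughly 13 hours per 60 injections, but calibrators and interspersed controls would share or reveal these losses. Also, with an in vivo half-life of only minutes, starting at 2 minutes misses some early area, although probably tens of percent at most.

The likeliest explanation is hydrolysis after collection, so this clearance should not be used to raise doses, which could produce severalfold overexposure. Repeat the pilot with chilled fluoride tubes, immediate cold centrifugation, prompt plasma acidification and short storage at -80°C. Thaw on ice, reconstitute in acidified aqueous acetonitrile and measure salicylate too. Confirm stability using spiked fresh blood carried through the entire procedure. Until then, base provisional doses on the published exposure.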